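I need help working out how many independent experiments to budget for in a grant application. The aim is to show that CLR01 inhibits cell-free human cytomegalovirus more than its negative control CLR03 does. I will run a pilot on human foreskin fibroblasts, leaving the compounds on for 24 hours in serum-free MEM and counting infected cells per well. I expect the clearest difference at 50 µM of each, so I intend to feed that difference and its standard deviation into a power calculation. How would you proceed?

Move the comparison to a lower dose before calculating anything. Your fibroblasts will tolerate 50 µM CLR01, but CLR03 reduces their metabolic viability within a day at anything over about 17 µM. If infected-cell counts fall with it, the gap between compounds will shrink and distort your sample size. Even with unchanged counts, you would be budgeting for a comparison whose control is not inert, and replication cannot repair that.

1. Run the pilot with vehicle and both compounds at 5 and 15 µM, naming 15 µM as the primary comparison in advance. You can still expect a clear effect, since roughly 2 µM CLR01 can cut infection in half.

2. Include 25 and 50 µM CLR01 to describe maximal inhibition. Present these as having only a vehicle control, and leave them out of the specificity calculation.

3. Measure MTT signal and nuclear counts in identically treated wells during every run, as infection counts can conceal declining viability. Verify that CLR03 tracks vehicle on all three measures.

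4. Stay with serum-free MEM and 24 hours. Using 20% fetal calf serum would eliminate the antiviral activity, and any grant aim involving different cells, media or timing needs its own tolerance check for both compounds.

5. Within each independent run, express infection as a percentage of vehicle and subtract the CLR01 value from the CLR03 value at 15 µM. Call the standard deviation of these differences s, and choose the smallest difference worth detecting, d.

6. For 80% power at a two-sided 5% significance level, start from n ≈ 7.85 × (s/d)². This approximation runs low for small samples, so obtain the final number from a paired t-test power calculation, using a generous value of s.

Request that number of experiments for the 15 µM pair, with a viability plate costed into each one.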